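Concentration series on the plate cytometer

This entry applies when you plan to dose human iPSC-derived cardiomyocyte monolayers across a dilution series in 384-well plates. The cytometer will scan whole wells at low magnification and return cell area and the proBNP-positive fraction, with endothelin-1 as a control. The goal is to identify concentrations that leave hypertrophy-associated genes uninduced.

1. Confirm apparently inactive concentrations by qPCR. Low-power imaging can miss roughly two- to fivefold induction of NPPA or NPPB despite a good endothelin-1 signal. This is established for protein kinase C modulators in one line at 10x, so check for it on the cytometer too.
2. Prepare companion 12-well plates at about 500,000 cells per well, because the assay's performance in smaller wells is uncertain.
3. Apply each concentration you hope to clear for 24 hours. Include vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1, which tests sensitivity to a moderate response. Troubleshoot if qPCR misses either stimulus.
4. Quantify both transcripts against ACTB and 18S, as induction may appear in only one.
5. Repeat with independent differentiations and calculate confidence intervals for fold change over vehicle. Wells from one batch cannot capture variation between batches.
6. Use upper limits so that noise cannot pass for inactivity. Taking 1.5-fold as a provisional, unvalidated boundary, clear a concentration only when the limits for both genes lie beneath it.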